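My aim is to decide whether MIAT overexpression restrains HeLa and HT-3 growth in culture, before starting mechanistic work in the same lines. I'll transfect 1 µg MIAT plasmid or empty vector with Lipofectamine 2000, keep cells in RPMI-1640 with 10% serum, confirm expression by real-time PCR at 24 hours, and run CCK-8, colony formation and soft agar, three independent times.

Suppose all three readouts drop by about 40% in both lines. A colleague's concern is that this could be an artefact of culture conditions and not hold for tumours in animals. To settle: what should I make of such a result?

I first ask what claim the experiment has to support. It is that MIAT overexpression restrains these two lines in culture, and the mechanistic work will use the same system. Tumours add stroma, hypoxia and different nutrient supplies, so the effect could certainly differ in an animal. But even its complete absence there would not undo a growth effect in culture. The colleague's concern limits how far I could extend the conclusion, without threatening this decision.

Could the transfection itself explain the drop? MIAT is a long transcript, so a full-length construct will be considerably larger than the empty vector. However, both groups receive the same DNA mass and lipid, which matches the main sources of toxicity. The size difference would have to cost about 40% of the viable cells in both lines, and I think that unlikely without noticeably greater death after transfection. Seeding equal numbers of viable cells for the assays would further limit its contribution.

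I also wonder whether transient expression lasts long enough for colony assays that take two or three weeks. The plasmid will be diluted as the cells divide, but that tends to weaken an effect rather than create one, and an early setback can still reduce the final colony count. Meanwhile, agreement between CCK-8 and the two colony readouts makes a mere change in dye metabolism a poor explanation.

I would take the result as good evidence that MIAT overexpression restrains HeLa and HT-3 growth under these culture conditions, and go ahead with the mechanistic work, starting with whether the cells divide more slowly or die more often. Animal experiments become necessary only if the claim is extended to tumour growth in vivo.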